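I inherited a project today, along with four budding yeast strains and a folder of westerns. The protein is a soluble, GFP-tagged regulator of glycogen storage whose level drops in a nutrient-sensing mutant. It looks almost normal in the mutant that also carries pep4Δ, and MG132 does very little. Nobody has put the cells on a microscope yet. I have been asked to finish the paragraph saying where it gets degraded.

Ordinarily I would read Pep4 rescue as vacuolar turnover, but that assumes the deletion only blocks the final cutting step. It also impairs amino acid recycling, which might shift TORC1 activity and stop my protein from being marked for destruction. That mechanism hasn't been demonstrated, but these westerns can't exclude it.

So microscopy comes first. I'll stain all four strains with CMAC and score vacuole and cytoplasm separately. If the protein is a direct substrate, the double mutant should have it piled up in the vacuole.

The mutant with working Pep4 should leave traces too, because GFP outlasts its partner there. I'd expect a green lumen and a roughly 27 kDa fragment whose share of the lane's GFP exceeds that in wild type and falls without Pep4.

I'll also split each extract, treat half with phosphatase and compare migration. Lost phosphorylation upon rescue would point upstream.

For now I'll write that loss requires Pep4, directly or indirectly. If the recovered signal is cytoplasmic, I won't name a compartment, however complete the rescue looks.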